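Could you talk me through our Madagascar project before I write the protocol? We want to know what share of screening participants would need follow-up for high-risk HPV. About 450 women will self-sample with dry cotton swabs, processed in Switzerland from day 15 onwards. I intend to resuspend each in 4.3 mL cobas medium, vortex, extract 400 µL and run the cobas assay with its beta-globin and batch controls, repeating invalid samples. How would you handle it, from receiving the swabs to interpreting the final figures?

Let's follow the viral DNA. It leaves the body inside shed cells and capsids, and is most vulnerable during the first hours, while the swab is moist. Once it dries, nucleases and microbes largely stall. The cells die, but we only need short stretches of DNA, which generally survive weeks dry. In cobas medium, the material is released and stabilised.

Could the wait erase positives? We'd need severe degradation or a load already near the cutoff. Damp swabs are the plausible exception, and beta-globin should flag badly degraded or empty ones, although it can't exclude every small loss.

Next, the DNA meets the primers. Would another assay give a substantially different answer? Drying doesn't change the genotype, and cobas targets 14 high-risk types with clinically set cutoffs. Other tests would disagree mainly on weak positives or additional types, which gives us no reason to distrust this screening estimate.

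So we can proceed as planned. On receipt, we log collection dates and any dampness or mould, then soak, vortex consistently and process promptly, keeping the remaining suspension. We accept runs with valid controls, repeat invalid samples and seek fresh swabs for persistent failures, never counting them as negative. We report high-risk positives over valid results, with HPV16, HPV18 and the pooled other types shown separately, and give the invalid rate by storage time. If 15% were positive, our 95% interval would be roughly 12–18%. That share estimates the participants needing follow-up triage, most of whom won't have precancer.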